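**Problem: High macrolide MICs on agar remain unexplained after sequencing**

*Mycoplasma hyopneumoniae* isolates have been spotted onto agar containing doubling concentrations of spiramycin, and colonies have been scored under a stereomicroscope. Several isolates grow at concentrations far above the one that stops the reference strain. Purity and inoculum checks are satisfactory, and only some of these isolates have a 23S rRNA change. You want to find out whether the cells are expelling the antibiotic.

Most people would first pour a second series containing the efflux inhibitor reserpine at 20 µg/mL, as used for *M. hominis*. However, that amount impairs *M. hyopneumoniae* growth with no antibiotic present. Colonies too small to see on reading day then look like reversed resistance. The size of this error is unknown, so you cannot subtract it.

**Fix:** Work from 5 µg/mL. In broth, this can leave multiplication unaffected while reducing certain macrolide MICs by a factor of several hundred. Experience is confined to closely related laboratory strains, and agar needs its own check.

1. Inoculate antibiotic-free broth at about 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL reserpine. Equalize the DMSO.
2. Watch for the control to turn, usually near 48 hours. Select the highest dose that keeps pace. Do not presume that 10 will pass, and test below 5 if all are late.
3. Sample susceptible and resistant strains onto drug-free agar every 24 hours for 96 hours. Counts from cultures with and without the selected dose should coincide.
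4. Spot each isolate onto agar containing that dose and onto solvent-only agar. Reduce the dose if colonies are fewer, smaller or later.
5. Pour paired spiramycin series. For 5 µg/mL, include 100 µL of 1 mg/mL reserpine in DMSO per 20 mL of finished agar. Give the partner series the same 0.5% DMSO.
6. Inoculate both from one suspension and read them together, with reserpine-only and solvent-only plates. If available, include a target mutant known not to shift, to expose nonspecific inhibition.
7. Divide the solvent-series MIC by the reserpine-series MIC, and repeat the experiment.

**Interpretation:** A consistent quotient of at least four points to efflux without identifying the transporter. Isolates mutated at position 2058 (*E. coli* numbering) may move only one or two dilutions and stay highly resistant. An unchanged MIC does not rule out efflux, because a tolerated dose may leave some pumps working.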